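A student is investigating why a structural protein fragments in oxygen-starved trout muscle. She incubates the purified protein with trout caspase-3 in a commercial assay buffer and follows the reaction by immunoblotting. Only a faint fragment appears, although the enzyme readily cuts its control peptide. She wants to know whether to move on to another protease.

**Does the control justify moving on?**

No. Oxygen-starved muscle acidifies, and conditions that suit a peptide may not suit her protein.

**What should she do first?**

She should compare the fraction cleaved at pH 7.4, 7.0 and 6.5, each with an enzyme-free control, then match the assay to the muscle's measured intracellular pH.

**Why might that change her verdict?**

Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, using caspase-3's site, Asp270, and apparently bypassing caspase-3 in acidified cells. That evidence is limited, so her pair needs its own test.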